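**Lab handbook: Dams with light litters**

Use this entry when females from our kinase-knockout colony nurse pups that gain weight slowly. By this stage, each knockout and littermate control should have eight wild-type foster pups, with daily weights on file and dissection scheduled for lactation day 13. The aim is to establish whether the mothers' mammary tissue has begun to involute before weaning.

1. **Photograph all five pairs, and record suckled teats and dead pups.** Abandoned glands involute locally, which can confuse cause with consequence.
2. **Always collect and weigh both thoracic #3 and inguinal #4.** This step matters most, because #3 can regress while the customary #4 sample shows normal markers. Keep positions separate, and add abnormal glands with matched controls.
3. **Fix the right side and freeze the left.** Consistency keeps genotypes comparable. Before freezing, remove contaminating muscle from #3 and the lymph node from #4.
4. **Assess alveoli, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein in both.** Involution combines alveolar loss, elevated pSTAT3, increased death and diminished pSTAT5.
5. **Compare genotypes at each position, using one value per dam.** To show a regional effect, compare the within-dam difference, #3 minus #4, between genotypes.
6. **Check affected positions in virgin and late-pregnant females.** Poor development can resemble regression.
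7. **Name the glands behind any negative result.** Evidence on how often positions disagree is scant, and #4 alone cannot exclude involution.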